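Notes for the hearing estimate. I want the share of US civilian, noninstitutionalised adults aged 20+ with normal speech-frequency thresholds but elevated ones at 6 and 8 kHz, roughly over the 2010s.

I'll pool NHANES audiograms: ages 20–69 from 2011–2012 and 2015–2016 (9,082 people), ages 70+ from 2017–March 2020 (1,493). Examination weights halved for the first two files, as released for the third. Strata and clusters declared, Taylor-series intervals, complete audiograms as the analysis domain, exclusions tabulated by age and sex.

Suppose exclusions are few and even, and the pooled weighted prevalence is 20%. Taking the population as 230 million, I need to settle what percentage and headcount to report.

The main question is whether pooling cycles of different lengths gives older adults the wrong share of the weight. Each released weight set sums to the population at one time, regardless of how long collection lasted. Ages 20–69 appear in two files, so halving their weights counts that population once. Ages 70+ come from one file, so their released weights also count them once. Rescaling all three files by duration would wrongly treat them as covering the same ages.

A smaller mismatch remains because the younger group is centred near 2014 and the older near 2018, when it had grown. This raises the older share by roughly one to two percentage points. Even a 20-point prevalence difference between the groups would then move the total by only about 0.2–0.4 points, less than the likely sampling error. Few, evenly spread exclusions barely affect the proportion, and applying it to the full population avoids undercounting from dropped records.

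The figures to report are 20% and about 46 million adults (0.20 × 230 million). The Taylor-series confidence limits can be multiplied by 230 million for the headcount interval, with the survey years stated for each age group.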